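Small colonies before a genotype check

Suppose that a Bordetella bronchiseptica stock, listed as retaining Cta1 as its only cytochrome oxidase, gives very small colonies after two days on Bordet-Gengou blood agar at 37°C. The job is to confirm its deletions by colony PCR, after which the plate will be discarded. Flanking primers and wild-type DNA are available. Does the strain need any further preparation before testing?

Return the plate to the incubator until it has had at least 72 hours, then pick well-separated colonies for PCR. This strain can take a day longer than wild type on Bordet-Gengou agar, so small colonies on the second day are no cause for alarm.

Further preparation is needed when the strain is to be grown in Stainer-Scholte broth. Cells taken directly from blood agar can fail to start there, and they are restreaked on Stainer-Scholte agar first. This job ends with a PCR, however. The cells only have to supply DNA, and another passage would add days without improving the answer.

Touch each colony with a sterile tip, avoiding the agar because blood components can inhibit the polymerase. Suspend the cells in a little water and heat-lyse them by your usual procedure. Run each primer pair alongside wild-type DNA and a no-template control, and compare the products with the sizes expected for the deletions. Go ahead with colonies from the existing plate.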